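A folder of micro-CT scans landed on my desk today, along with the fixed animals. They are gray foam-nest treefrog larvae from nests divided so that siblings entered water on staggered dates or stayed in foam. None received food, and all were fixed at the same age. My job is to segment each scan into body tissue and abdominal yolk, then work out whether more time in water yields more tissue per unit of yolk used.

What I label as yolk might include a meal. Apparently clean water can leave larvae with loaded guts and feces inside two days, though siblings in foam still hold abundant yolk. That is thinly documented, so I will check these specimens myself. Before segmenting, I will open animals from every group under a stereomicroscope and record yolk, foreign contents and feces individually. Only exposures ending before ingestion begins can support a conversion claim. Digitally erasing gut contents cannot erase tissue grown from them, so for longer exposures I must list feeding alongside yolk use as a possible cause.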